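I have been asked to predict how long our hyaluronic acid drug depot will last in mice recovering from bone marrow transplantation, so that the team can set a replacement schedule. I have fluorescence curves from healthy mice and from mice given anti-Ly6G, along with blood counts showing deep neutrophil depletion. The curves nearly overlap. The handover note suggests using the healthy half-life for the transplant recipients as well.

I should measure depot loss in transplant recipients before setting any schedule. Anti-Ly6G can leave a trickle of working neutrophils entering the gel, possibly enough to oxidize it at almost full speed. Irradiation may interrupt that supply and hold the gel intact for a few weeks. Borrowing the healthy half-life could have us adding depots while the earlier ones are still there.

I will normalize fluorescence to an early baseline and record plateau length as well as time to 50% signal. I need explants during the plateau and at the start of decline, stained for intracellular Ly6G, to see whether breakdown follows neutrophil arrival. Comparing gp91phox-deficient mice with sex- and background-matched controls will test whether the oxidative burst is required. I will also include hydrolytically degrading oxidized alginate, whose loss should be unaffected by irradiation.

If these checks agree, I will model a recovery-dependent lag followed by decay, and measure drug release separately. The supporting evidence is thin and does not exclude macrophages, so the lag must come from our own depot.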